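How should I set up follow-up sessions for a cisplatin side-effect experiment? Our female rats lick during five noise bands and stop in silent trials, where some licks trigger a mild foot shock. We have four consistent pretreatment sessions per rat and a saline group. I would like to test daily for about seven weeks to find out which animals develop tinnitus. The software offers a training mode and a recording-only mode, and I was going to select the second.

Keep your final training shock schedule running after dosing, in the saline rats too. In recording-only mode, the animals will discover that silent licking is safe. Controls can exceed their pretreatment cutoff as early as the first test, so crossing it would tell you little about cisplatin. Mild, intermittent punishment can hold controls steady without erasing tinnitus-like licking.

Freeze each rat's current at the lowest level that broke spout contact, usually 0.25–0.75 mA for one second. No more than half of silent licks should be shocked, and none during the opening two seconds. Cap delivery at two per preceding band and ten per session. If your training settings differ, adopt these and repeat the baselines before dosing.

Then look for silent licking consistently above the baseline upper limit in at least one band over weeks five to seven. The support for this comes from noise-exposed males, so confirm that your saline females stay within their cutoffs. Also measure hearing thresholds and sound-trial licking, since cisplatin can cause both hearing loss and sickness.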